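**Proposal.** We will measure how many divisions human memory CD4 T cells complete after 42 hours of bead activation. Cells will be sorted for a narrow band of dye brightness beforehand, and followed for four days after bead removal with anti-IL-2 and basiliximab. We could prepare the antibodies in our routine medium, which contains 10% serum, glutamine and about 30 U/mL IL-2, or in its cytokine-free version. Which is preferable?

**Review.** Poorly separated dye peaks are the usual concern with memory cells, but your narrow sort takes care of that. I am more interested in the long wait under blockade. Silencing a growth signal can also withdraw the support that keeps cells alive, so that a late average describes only a remnant. If your memory cells depend on IL-2 in this way, the cytokine-free medium will leave an unreliable plateau, and falling back on earlier counts could understate the burst.

I favor the routine medium, subject to a pilot. In briefly activated human naïve cells, blockade alone causes heavy losses, whereas 31.6 U/mL IL-2 alongside 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab preserves cells without prolonging division. That holds even though the dose exceeds the antibodies' neutralizing capacity.

Memory cells may respond differently, so first run both media with those antibody concentrations. Adopt the supplemented one if it improves late survival and gives the same mean division number wherever both are countable. Should division rise, titrate the IL-2 down.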